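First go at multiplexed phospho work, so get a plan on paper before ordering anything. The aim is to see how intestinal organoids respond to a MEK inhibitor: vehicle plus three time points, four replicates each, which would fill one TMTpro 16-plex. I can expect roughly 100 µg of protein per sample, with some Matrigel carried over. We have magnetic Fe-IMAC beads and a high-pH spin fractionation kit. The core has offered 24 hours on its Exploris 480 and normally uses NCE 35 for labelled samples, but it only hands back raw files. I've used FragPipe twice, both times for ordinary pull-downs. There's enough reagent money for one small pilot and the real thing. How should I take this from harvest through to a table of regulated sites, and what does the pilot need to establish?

Label, pool, enrich once, then fractionate.

1. Harvest all time points together. Remove Matrigel with cold recovery solution containing phosphatase inhibitors, keeping handling brief and identical.
2. Lyse in hot SDS, reduce, alkylate, clean up by SP3 and digest with LysC/trypsin.
3. Label equal peptide amounts in HEPES, pH 8.5, with twofold TMTpro by mass. Check labelling, quench, pool and desalt, reserving 5% for protein measurements.
4. Enrich in 80% acetonitrile/0.1% TFA. Run eight two-hour fractions at NCE 35, leaving time for the pilot and proteome.
5. Use FragPipe's TMT16 phospho workflow, localisation above 0.75, median normalisation and limma at 5% FDR.

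Pilot vehicle against inhibitor, seeking adequate peptide yield, little laminin, labelling above 98%, enrichment above 80% and phospho-ERK loss by western. Search those files yourself before committing. NCE 35 strips many phosphates, so also try replacing variable phosphorylation with the mass offsets of MSFragger's labile mode. It may add peptides, but keep whichever search gives more confidently localised sites.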